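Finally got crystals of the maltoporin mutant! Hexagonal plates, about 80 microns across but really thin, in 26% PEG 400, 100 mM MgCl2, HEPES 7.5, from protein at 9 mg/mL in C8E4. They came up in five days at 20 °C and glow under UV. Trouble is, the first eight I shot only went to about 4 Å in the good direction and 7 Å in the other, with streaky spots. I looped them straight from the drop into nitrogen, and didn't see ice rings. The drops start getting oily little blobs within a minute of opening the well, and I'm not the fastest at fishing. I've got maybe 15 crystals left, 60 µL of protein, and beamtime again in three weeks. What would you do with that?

I'd fix the harvesting first. The blobs suggest evaporation is driving detergent phase separation, and thin plates bend easily. Your cryoprotection looks adequate.

1. Set up about 40 µL of protein now, using 22 to 28% PEG 400, with seeding and an additive screen for thicker plates.
2. Work beside wet tissues, and immediately cover opened drops with 10 µL of reservoir containing about 0.6% C8E4.
3. Lift plates on mesh mounts and plunge promptly. Freeze five this way, and five after stepping to 32% PEG 400, keeping the detergent.
4. Save the rest for seeds and room temperature shots, ideally in situ.

At the beamline, raster with a 10 to 20 µm beam. Good diffraction at room temperature implicates handling or cooling. If undisturbed crystals also streak, suspect stacking disorder and try another detergent.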